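A runner drinks freely, and her urine falls from 800 to 200 milliosmoles per kilogram. Analysts divide by this figure to correct for dilution. But an instrument's background signal doesn't dilute, so after division it appears to have risen fourfold, with no metabolic change behind it.

Now take a drug that traps an enzyme on cut DNA. We quote the dose giving half of that enzyme's maximal breakage. In a resistant variant the maximum may be tiny, yet half of it arrives at an ordinary dose, and resistance goes unnoticed. Both numbers conceal a shrinking reference.

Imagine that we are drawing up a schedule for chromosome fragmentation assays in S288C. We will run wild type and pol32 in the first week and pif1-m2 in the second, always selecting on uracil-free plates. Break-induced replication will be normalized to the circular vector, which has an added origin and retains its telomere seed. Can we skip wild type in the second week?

Reusing a benchmark assumes that one standard means the same thing in every group. When a standard dwindles in just one, that group's score climbs for no good reason. Our circle is the osmolality or the maximal breakage, and a low yield in pif1-m2 would make that strain seem better at repair than it is.

Indeed, this kind of circle can work in wild type and pol32 yet give no pif1-m2 colonies, though there is no break to mend. The seed is the probable culprit. You would reach the second week with nothing to divide by. So measure competence with a CEN/ARS plasmid carrying the same marker and no telomeric repeats, using 100 ng of control or linear DNA per portion of cells. This plasmid may transform even wild type better, lowering its ratio, so values from the old control won't serve. Run all three strains together with the new control, in at least three independent experiments.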